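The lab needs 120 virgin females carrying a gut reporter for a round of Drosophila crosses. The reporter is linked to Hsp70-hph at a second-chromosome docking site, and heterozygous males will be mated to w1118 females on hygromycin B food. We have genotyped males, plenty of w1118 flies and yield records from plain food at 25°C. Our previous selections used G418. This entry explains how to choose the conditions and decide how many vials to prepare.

Plan to heat shock these vials. Basal Hsp70 expression can support G418 selection yet leave hph carriers to die at the dose that removes their siblings. Using less drug instead risks escapers.

1. Dry 8 mL of food per vial overnight and make about 20 holes three-quarters deep. Add 160 µL of aqueous drug at 50 times the final concentration and allow 48 hours for it to penetrate.
2. Lay out a dose series, including vehicle, for both the reporter cross and w1118 alone. Use four heated and four unheated vials at each dose for each cross. The hph evidence comes from a single cassette and site, and a strongly expressed insertion may need no induction.
3. Add three pairs per vial on day 0 and keep them at 25°C.
4. After 24 hours, give the heated group 30 minutes in a 37°C water bath to induce resistance. Submerge vials only three-quarters, which warms eggs and larvae while helping parents survive. Return them to 25°C.
5. Repeat on days 3, 5 and 7 to renew expression and reach later offspring, then remove the parents. This schedule is workable but is not a proven optimum.
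6. Count emerging adults through day 21. Divide drug yield by vehicle yield within each heat treatment, so that heat losses are not blamed on the drug.
7. Take the lowest dose that kills all w1118 offspring while the reporter cross remains near 50%, and confirm carriers by PCR. Much lower survival points to inadequate induction or excess drug. Omit heat only if unheated vials also meet these criteria.
8. Multiply heated vehicle yield by one quarter and by the fraction of carriers surviving to predict carrier females per vial. If that came to ten, you would need twelve vials, plus spares for missed virgins and infertile crosses.
9. Rear later behavioural assay flies without drug or heat, because their effects on behaviour are not established.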